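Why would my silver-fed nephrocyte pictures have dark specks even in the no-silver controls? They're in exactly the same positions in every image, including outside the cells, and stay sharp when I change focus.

That's almost certainly dust on the camera sensor or its cover glass, since anything in the specimen would move with the slide and blur with focus.

1. Confirm it by imaging with no slide, then rotating the camera slightly. Specks that keep the same pixel positions are in the camera, while any that shift are probably in the adapter.
2. Remove the camera, hold it face down and use a hand blower, avoiding canned air. Leave stubborn dirt to whoever maintains the microscope.
3. If any remain, divide each image by a blank field taken with the same settings.

That flat-field correction may also rescue your existing pictures, so take the blank before cleaning or rotating anything. Keep the originals, and exclude those positions from granule measurements.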